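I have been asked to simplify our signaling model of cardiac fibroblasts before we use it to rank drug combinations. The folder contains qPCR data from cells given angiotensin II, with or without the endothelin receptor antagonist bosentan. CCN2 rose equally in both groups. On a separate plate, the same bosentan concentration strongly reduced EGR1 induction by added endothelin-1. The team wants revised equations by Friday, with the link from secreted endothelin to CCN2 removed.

Before deleting that link, I need evidence that this bosentan dose can block CCN2 induction. Genes sharing a receptor can saturate at very different ligand concentrations, so leftover signaling could sustain CCN2 while EGR1 collapses. I will dilute endothelin-1 until CCN2 reaches baseline, then titrate bosentan against a fully inducing dose that covers plausible secretion. Once a nontoxic concentration holds CCN2 itself near baseline, I can repeat the angiotensin experiment. Meanwhile, I will mark the link as unresolved and rank the combinations both with and without it.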